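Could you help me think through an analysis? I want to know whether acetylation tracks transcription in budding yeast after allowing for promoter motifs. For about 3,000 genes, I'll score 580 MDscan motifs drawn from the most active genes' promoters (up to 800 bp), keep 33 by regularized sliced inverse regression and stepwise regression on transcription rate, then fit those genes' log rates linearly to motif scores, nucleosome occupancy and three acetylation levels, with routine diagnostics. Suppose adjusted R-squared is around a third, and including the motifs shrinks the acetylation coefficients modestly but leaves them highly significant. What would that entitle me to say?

If this analysis misled you despite clean diagnostics, the first place I would look is the reuse of transcription rates to discover, select and fit the motifs. Residual plots cannot see that, and adjusted R-squared charges you for 33 motifs without counting the search through 580.

We can roughly size the optimism. The best 33 of 580 pure-noise predictors would each absorb about five or six parts in 3,000 of the remaining variance, adding around three or four percentage points after adjustment. Discovery in the most active promoters adds some more, but producing anything like a third of the variance this way is implausible. Your three acetylation terms also went through no such selection. Overfitted motifs tend to absorb variation that acetylation could otherwise explain, so they are unlikely to manufacture its surviving association.

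The opposite risk is that the motifs adjust for too little. Motifs from highly active genes will miss some repressor sites and combinatorial effects. To erase your result, these would have to account for much more of the acetylation association than all 33 selected motifs do. The modest shrinkage gives no hint of that, though it is a reason to limit your claim to the motifs measured.

You can say that acetylation is associated with transcription rate after allowing for these promoter motifs and nucleosome occupancy, and that the motifs account for only a modest part of that association. The whole model explains about a third of the variance in log rates in these genes, and probably slightly less in new ones. To quote predictive accuracy, repeat discovery and selection within cross-validation folds. The association stands without that, although it does not tell you whether acetylation drives transcription or follows it.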